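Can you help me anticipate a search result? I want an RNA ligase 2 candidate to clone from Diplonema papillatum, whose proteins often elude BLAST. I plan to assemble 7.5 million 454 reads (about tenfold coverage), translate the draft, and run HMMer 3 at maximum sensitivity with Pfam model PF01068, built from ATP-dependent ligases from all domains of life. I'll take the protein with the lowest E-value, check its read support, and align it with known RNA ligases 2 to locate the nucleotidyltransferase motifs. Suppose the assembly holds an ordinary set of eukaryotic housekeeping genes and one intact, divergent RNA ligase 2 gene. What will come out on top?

Your gene first has to survive sequencing, assembly and translation. Homopolymer errors in 454 reads can shift frames, and introns can split a domain across translated fragments, lowering its score. That matters in a real draft, but you have stipulated an intact gene, so let us assume its protein reaches the search.

It then competes with everything else you translated. PF01068 describes the adenylation domain of ATP-dependent DNA ligases. Its breadth across the domains of life makes it good at recognising diverse DNA ligases, while RNA ligase 2 is a distant relative sharing the fold and a few short motifs. An ordinary housekeeping set includes DNA ligase I, which should match across the whole model, probably with an E-value tens of orders of magnitude below that of a divergent RNA ligase. Even a substantial fragment would probably win. Maximum sensitivity lets weak matches through the filters, but does not promote them above strong ones.

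Your final checks could then preserve the mistake. The DNA ligase is a real gene, so it will have good read support. It also carries the KxDG lysine motif and the other nucleotidyltransferase motifs, so an alignment with RNA ligases 2 could look encouraging. Meanwhile, the gene you want would be left lower in the list or below the reporting threshold.

The top hit will almost certainly be a DNA ligase, most likely DNA ligase I. Search instead with the RNA ligase model PF09414 and a profile built from Rnl2 proteins, including T4 Rnl2 and the kinetoplastid editing ligases REL1 and REL2. Keep all plausible hits, score each against both RNA and DNA ligase profiles, and favour those that group with Rnl2 in a tree or by predicted structure. Confirm the coding sequence from cDNA before cloning, then test the protein on nicked double-stranded RNA.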